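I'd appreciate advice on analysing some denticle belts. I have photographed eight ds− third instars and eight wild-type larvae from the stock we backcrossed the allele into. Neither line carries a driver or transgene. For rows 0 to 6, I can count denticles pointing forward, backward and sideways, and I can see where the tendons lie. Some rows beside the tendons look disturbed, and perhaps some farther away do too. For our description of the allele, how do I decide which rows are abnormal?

Patterns like yours arise because Dachsous helps orient denticles in older larvae, and losing it throughout the animal disturbs some rows more than others. A direct comparison of mutant with wild type is the right way to describe that.

Extra controls become necessary when someone expresses Ds locally and reads distant changes as the reach of its signal. Such changes can occur without signalling, so they must be weighed against the same construct in ft− animals, with a separate ft− baseline. Your larvae have no transgene or added source, so there is no such effect to subtract.

Have a colleague code the photographs, and use the same segments throughout. Identify rows from cell outlines, as mutant rows can wander. For every row in each animal, divide forward minus backward denticles by the total, including sideways ones. Then estimate the mutant minus wild-type difference, with larvae as replicates and confidence intervals adjusted for seven comparisons.

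Call a row abnormal when its interval excludes zero, wherever it lies relative to a tendon. If a subtle row remains uncertain, use the variation among your larvae to decide how many more to mount.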